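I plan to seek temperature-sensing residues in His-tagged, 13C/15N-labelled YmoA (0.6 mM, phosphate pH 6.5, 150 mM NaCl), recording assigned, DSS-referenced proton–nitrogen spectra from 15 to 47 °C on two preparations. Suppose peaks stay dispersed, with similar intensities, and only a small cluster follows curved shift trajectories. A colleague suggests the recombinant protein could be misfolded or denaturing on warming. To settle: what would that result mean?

Misfolding or denaturation would affect most of a protein as small as YmoA, roughly 8 kDa. Unfolded amide protons crowd into about 8 to 8.5 ppm. Slowly exchanging unfolding would drain native peaks together, while fast exchange would bend trajectories throughout the core. Warming roughly halves the tumbling time, which could mask modest intensity losses, but solvent exchange rises perhaps thirtyfold and would weaken exposed amides. Persistent dispersion and intensity in two preparations therefore make substantial unfolding or aggregation implausible.

Buffer drift is also small. Phosphate moves by roughly 0.1 pH unit over this range, and histidine pKa by about 0.5, so titration matters mainly if the cluster adjoins a histidine or the tag. The assignments will show this.

Ordinary amide shifts change almost linearly by a few ppb per kelvin, giving around 0.1 ppm over 32 degrees. A local state differing by 1 ppm and growing to roughly 5 to 10% could add visible curvature.

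The result would indicate a folded protein with a local, temperature-dependent conformational equilibrium, rather than denaturation. Recovery of the spectrum on cooling would confirm reversibility. The clustered residues would be good sensing candidates, with mutation and a functional assay needed to establish that role.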